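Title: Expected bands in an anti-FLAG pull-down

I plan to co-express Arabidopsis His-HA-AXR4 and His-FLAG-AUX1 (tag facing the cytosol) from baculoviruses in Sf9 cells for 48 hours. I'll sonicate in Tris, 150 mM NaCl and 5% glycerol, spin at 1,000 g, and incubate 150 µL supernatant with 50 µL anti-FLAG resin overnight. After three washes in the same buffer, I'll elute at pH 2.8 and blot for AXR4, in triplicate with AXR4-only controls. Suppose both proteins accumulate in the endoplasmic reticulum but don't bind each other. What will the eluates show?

An AXR4 band reports that AXR4 was attached to something the resin retained, which need not be AUX1 itself. Here the buffer contains no detergent. Sonication breaks the endoplasmic reticulum into small vesicles with their membrane proteins still embedded, and a 1,000 g spin removes nuclei and large debris while leaving those vesicles in the supernatant.

The cytosolic FLAG tag is exposed on the outside of many vesicles, so the resin will capture whole pieces of membrane. With both proteins abundant in the same compartment, many pieces will also carry AXR4. Detergent-free washes preserve them, and acid elution releases them. Abundance alone might cause some nonspecific association after solubilisation, but the shared bilayer is a much stronger link here.

Direct sticking of AXR4 to the resin is a smaller concern, and the AXR4-only control measures it. That control cannot expose vesicle capture, because its membranes have no FLAG tag.

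The co-expression eluates should therefore show a reproducible AXR4 band, with little or none in the AXR4-only eluates, falsely suggesting a specific interaction. AXR4 should be detected with anti-HA or anti-AXR4, since both proteins carry His tags. To test binding, solubilise the membranes in a mild detergent such as 1% dodecyl maltoside, clear at about 100,000 g, and keep detergent in the washes. Include an unrelated FLAG-tagged endoplasmic reticulum membrane protein as a control bait. If the proteins do not bind, AXR4 should then fall to background while AUX1 is still recovered.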